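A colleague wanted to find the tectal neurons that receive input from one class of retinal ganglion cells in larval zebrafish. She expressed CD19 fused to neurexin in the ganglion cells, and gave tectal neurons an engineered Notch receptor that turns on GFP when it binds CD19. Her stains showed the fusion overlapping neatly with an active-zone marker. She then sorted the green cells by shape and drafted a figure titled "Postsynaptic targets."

That title is premature. In flies, neurexin fusions label non-partners despite convincing active-zone enrichment, probably because leftover ligand activates receptors at nonsynaptic contacts. Staining cannot exclude this. She should also build synaptobrevin and syndecan fusions, which trace selectively in fly olfactory glomeruli. For each ligand, she should count labeled cells known to receive no input from her donors, including ones the axons merely pass, and reject any ligand exceeding the background in fish lacking the donor driver. Results vary between labs, so this check must decide the choice in zebrafish.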